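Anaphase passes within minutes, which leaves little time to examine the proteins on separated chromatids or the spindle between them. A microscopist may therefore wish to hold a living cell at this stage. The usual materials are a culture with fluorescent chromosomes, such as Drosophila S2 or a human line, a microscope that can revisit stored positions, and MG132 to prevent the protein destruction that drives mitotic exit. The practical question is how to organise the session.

A cell's fate in such a recording depends on when the drug takes effect, which may be long after it enters the dish. Enough securin must already have been destroyed for sisters to part, yet some cyclin B must survive.

In human U2OS and RPE1 cells, 20 µM MG132 achieves this when given at onset or 1–2 minutes earlier, although 1–2 minutes afterwards is too late. In S2 cells, addition at onset misses by about 30–60 minutes, and mitosis finishes normally. Slow uptake is suspected but untested. Nobody can forecast separation so far ahead, so S2 cells are treated first and selected later.

1. Store the positions of many metaphase cells in drug-free medium, without preferring those about to separate.
2. Take one baseline round, allowing about five minutes per round.
3. Add MG132 to 20 µM straight away, note the time, and leave it in.
4. Follow all positions for at least an hour. Expect the earliest anaphases to end normally.
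5. Select cells whose sisters part about 30–60 minutes after addition. Those still in metaphase will probably remain there.
6. Increase the frame rate if needed, allowing at least two hours from dosing to capture an hour of arrest.

A successful cell keeps its chromatids apart and condensed, without reforming nuclei, long after controls have exited. Tagged cyclin B1 should persist, notably at S2 centrosomes, and 10 µM RO-3306, a Cdk1 inhibitor, should cause almost immediate exit when added after 30–60 minutes of arrest. Judge whole movies, since chromatids often return to a metaphase-like arrangement. Measure the midzone only before this happens, and compare this anaphase-like state with untreated anaphases.

The S2 window comes from few cells at one dose, and its yield is unknown, so verify it in the first session. For a new line, dose or temperature, plot pilot outcomes against onset time minus addition time. Use the interval after normal exits end and before anaphase entry stops, dosing individual cells at onset only if it lies near zero.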